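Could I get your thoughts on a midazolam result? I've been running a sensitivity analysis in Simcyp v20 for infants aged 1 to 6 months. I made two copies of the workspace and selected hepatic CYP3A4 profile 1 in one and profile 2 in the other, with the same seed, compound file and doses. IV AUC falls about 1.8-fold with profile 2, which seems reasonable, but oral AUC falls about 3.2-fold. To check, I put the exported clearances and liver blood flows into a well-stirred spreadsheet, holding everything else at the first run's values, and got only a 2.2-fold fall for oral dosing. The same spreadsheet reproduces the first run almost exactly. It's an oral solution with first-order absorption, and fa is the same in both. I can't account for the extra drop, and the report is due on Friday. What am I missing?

The missing piece is almost certainly Fg, which your spreadsheet holds at the first run's value. In v20, switching the hepatic profile also changes the gut. Profile 1 (Salem) comes with an intestinal CYP3A4 curve that starts below adult levels, while profile 2 (Upreti) comes with no intestinal ontogeny. Your second run therefore gives infants adult gut levels, which lowers oral AUC further and barely affects IV.

Oral AUC is proportional to fa × Fg × Fh divided by clearance. With fa unchanged and the liver explaining 2.2-fold, the remaining 1.45-fold implies that Fg in the second run is about 0.69 of that in the first. Your 1.8-fold IV and 2.2-fold oral changes are consistent with each other for a purely hepatic effect. The default pairing may not hold in every setup, so confirm it in yours.

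1. Compare Fg and gut CYP3A4 abundance between runs, subject by subject, and put the second run's Fg into your spreadsheet. If that gives about 3.2-fold, you have accounted for the drop.

2. If Fg moved, compare the intestinal ontogeny settings in both workspaces, including the coefficients. To isolate the liver, explicitly enter the first run's intestinal curve in both, after selecting the hepatic profiles. Confirm that Fg now matches, and expect about 2.2-fold. If gut abundance was identical but Fg differed, compare Qgut and fu,gut for an accidental change.

3. If Fg didn't move, check the calculation. Use individual values before taking geometric means, keep blood and plasma clearances consistent, and recalculate Fh as well as clearance. Compare AUC to infinity in both runs, and confirm that ages and weights really match.

For Friday, report the liver-only result as your hepatic ontogeny sensitivity. If the gut change is confirmed, show the 3.2-fold result separately as a combined liver and gut scenario, with the gut curve, Fg and Fh listed for each run. If you can't separate the settings in time, use the spreadsheet's 2.2-fold, labelled as calculated with Fg fixed, and send both workspaces to Certara support. Recheck any other oral simulations where you switched profiles, since they could carry the same effect.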